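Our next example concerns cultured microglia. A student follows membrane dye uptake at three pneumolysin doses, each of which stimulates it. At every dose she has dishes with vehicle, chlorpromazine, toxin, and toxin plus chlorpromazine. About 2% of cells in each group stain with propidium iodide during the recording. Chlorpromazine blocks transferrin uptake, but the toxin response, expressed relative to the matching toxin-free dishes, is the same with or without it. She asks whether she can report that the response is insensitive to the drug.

Dye signals can reflect membrane injury as well as endocytosis. That becomes a concern when an inhibitor and a toxin together damage cells that tolerate either alone, because a real block may then be hidden, and you must retest with less toxin. But look at her combined treatment. Permeabilization during uptake is low and matches the other groups, so added damage does not explain her result. She should report that active chlorpromazine did not reduce stimulated uptake at these doses, and proceed as usual to unrelated inhibitors before claiming pathway independence.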